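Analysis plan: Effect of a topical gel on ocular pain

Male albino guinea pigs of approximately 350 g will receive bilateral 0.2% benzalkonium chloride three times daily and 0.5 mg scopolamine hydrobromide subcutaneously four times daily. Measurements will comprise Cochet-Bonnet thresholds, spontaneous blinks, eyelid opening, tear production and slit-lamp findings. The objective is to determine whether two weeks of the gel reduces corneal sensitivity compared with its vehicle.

The natural first choice would be to induce for a week, as some mouse protocols do, and analyze change from that baseline. Here, treatment would then span a reversal in the model itself. Around day 10, corneas are edematous, sometimes ulcerated, and nearly unresponsive. By day 21 they are hypersensitive, although exposure has not changed. We will therefore proceed as follows.

1. We will record sensitivity before induction and maintain a saline control group throughout.
2. Veterinary monitoring and humane endpoints will be agreed in advance, because individual ulcers may progress. Numbness near day 10 will prompt neither allocation nor a finding of model failure.
3. The baseline will be taken on day 21. Blink counts and eyelid opening will precede any contact test. The filament will start at 60 mm and be shortened in 5 mm steps until two of three touches evoke blinking. Longer lengths indicate greater sensitivity, and we expect about 50 mm against 25–30 mm in controls.
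4. Animals will be randomized once edema and ulcers have largely resolved, staining and low tear production persist, and sensitivity exceeds control levels. The others will have a welfare review and a later test.
5. Gel or vehicle will be given on days 22 through 35. Both inducing agents will continue throughout.
6. The primary analysis will compare groups on day 35, adjusting for baseline and averaging each animal's two eyes. We will confirm that vehicle animals remain hypersensitive and report readings at the 60 mm ceiling, since their sensitivity tends to keep rising.
7. We will conclude analgesia only if thresholds move toward normal without corneal deterioration, because injury also suppresses blinking to touch.

Support for this schedule is limited to one laboratory, and the crossover day is unknown. Our own examinations in step 4 will therefore decide readiness.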